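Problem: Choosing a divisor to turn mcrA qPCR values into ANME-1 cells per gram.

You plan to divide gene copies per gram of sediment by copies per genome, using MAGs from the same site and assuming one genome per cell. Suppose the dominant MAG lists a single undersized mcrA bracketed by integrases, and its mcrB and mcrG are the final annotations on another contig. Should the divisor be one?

Diagnosis: The list may be one copy short. Several ANME-1 MAGs with this layout have an additional mcrA fragment beside mcrBG that is missing from the predicted proteins. Whether or not the contig break is what defeats the gene caller, a DNA search can recover it. Dividing by one when two copies amplify doubles the estimated density.

Check: Extract everything from mcrG to the contig end and run a six-frame search against full-length McrA. Align any hit and the undersized gene to that reference. Complementary pieces, both at contig ends, fit one gene. Pieces covering the same region in different neighborhoods argue for two loci, provided the bin does not mix strains. Then compare your primers and probe with each locus, since only amplifiable copies count.

Remedy: Calculate cells per gram as mcrA copies per gram divided by amplifiable copies per genome. If the evidence favors two loci and both match the assay, divide by two and describe the divisor as inferred. If the fragment stops short of the primer sites or is too small to interpret, report the range given by divisors of one and two, and sequence across the gap if a twofold difference would change your conclusion.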